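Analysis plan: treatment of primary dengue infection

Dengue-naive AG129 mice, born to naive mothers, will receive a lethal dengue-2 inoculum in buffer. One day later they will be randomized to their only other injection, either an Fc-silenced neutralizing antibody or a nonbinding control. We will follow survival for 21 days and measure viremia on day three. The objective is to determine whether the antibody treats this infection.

The analysis will be a conventional two-arm comparison. A serum panel would be needed if we were eliminating candidates on infection enhanced by immune serum. There, some Fc-silenced antibodies fail in these mice with one mouse serum although they protect with a human one. Our animals neither receive immune serum nor inherit dengue antibodies, so no choice of serum can affect the result.

The primary outcome will be time to death or a predefined humane endpoint, assessed by staff blinded to treatment. All randomized animals will be included, with survivors censored on day 21. We will plot Kaplan–Meier curves, apply a two-sided log-rank test at the 0.05 level, and report the difference in final survival with its 95% confidence interval.

Viremia will be a secondary outcome, compared by a rank-sum test with undetectable values tied at the lowest rank.

If survival is significantly better in the treated arm, we will conclude that the antibody treats lethal infection with virus alone. The study will proceed with these two arms.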